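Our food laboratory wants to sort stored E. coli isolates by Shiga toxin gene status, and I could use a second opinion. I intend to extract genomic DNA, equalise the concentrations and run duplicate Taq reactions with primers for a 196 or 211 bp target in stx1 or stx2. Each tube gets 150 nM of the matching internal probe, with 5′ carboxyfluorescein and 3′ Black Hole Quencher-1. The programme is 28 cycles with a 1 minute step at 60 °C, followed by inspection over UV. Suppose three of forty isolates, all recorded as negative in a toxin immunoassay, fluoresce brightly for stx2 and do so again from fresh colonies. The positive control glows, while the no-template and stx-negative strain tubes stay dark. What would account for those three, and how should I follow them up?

Those three isolates most likely carry stx2 but made too little toxin for the immunoassay to detect, or make a subtype that its antibodies recognise poorly. Record them as stx2-positive by PCR and toxin not detected by immunoassay, and handle them as presumptive STEC under your laboratory's containment and reporting rules.

Could the primers have amplified something else in the genome? Mispriming can happen, but it would not by itself give fluorescence in this format. Taq releases the fluorescein by cleaving probe bound to the template, so an unrelated product would need to contain a close match to the internal probe as well. That is very unlikely, and the dark stx-negative strain supports the assay's specificity. The dark no-template tubes and repeat positives from fresh colonies also make stray contamination a poor explanation.

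Disagreement between a gene test and a protein test is quite plausible here. The stx2 genes usually lie on a prophage, and expression depends heavily on phage induction, so an uninduced culture may release very little toxin. Immunoassays also differ in their coverage of subtypes such as Stx2d, Stx2e and Stx2g. Less often, the gene is disrupted by an insertion or mutation outside your short amplicon, leaving the PCR positive without an intact product.

To follow up, first check which subtypes your immunoassay kit detects and whether the original tests used its recommended culture conditions. Then subtype the three isolates and sequence the full stx2 locus, or obtain whole-genome sequences, which will also give you serotype and eae status. If you need to know whether they produce toxin, send them to a reference laboratory for a second immunoassay or Vero cell testing. Keep early-passage frozen stocks, since stx prophages can be lost on repeated subculture. For your sorting, all three belong in the stx2-positive group.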